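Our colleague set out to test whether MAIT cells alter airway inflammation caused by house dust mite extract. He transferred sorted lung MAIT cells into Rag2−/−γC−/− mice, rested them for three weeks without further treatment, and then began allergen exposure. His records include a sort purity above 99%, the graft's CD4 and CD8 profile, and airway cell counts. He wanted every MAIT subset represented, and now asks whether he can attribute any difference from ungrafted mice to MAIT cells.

That attribution is premature. Rare conventional T cells can grow to around a tenth of the graft within a fortnight and could influence inflammation.

He should repeat the transfer, giving intraperitoneal anti-CD4 and anti-CD8 at 0.1 mg apiece on day 2 and once more on day 5 or 6. No further doses should follow, and exposure should wait until at least two weeks after transfer.

This may look incompatible with keeping every subset, since many MAIT cells display those very molecules. Yet expression at dosing is a poor guide to what an expanding graft eventually contains. He can expect conventional T cells to become undetectable while MAIT frequency changes only slightly, with CD4+, CD8+ and double-negative cells in approximately their normal balance.

The reason is unresolved and the evidence narrow, so he should first check subset counts with and without treatment, making sure residual antibody is not hiding coreceptor staining. Allergic inflammation also needs its own control group, given both antibodies but no cells.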